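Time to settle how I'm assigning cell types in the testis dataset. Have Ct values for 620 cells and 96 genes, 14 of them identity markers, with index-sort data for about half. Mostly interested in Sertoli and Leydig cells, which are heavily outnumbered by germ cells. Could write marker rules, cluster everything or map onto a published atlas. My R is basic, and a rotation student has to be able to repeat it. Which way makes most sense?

Use marker rules in one short R script. They're easy to repeat, whereas clustering can miss rare cells and atlas mapping is awkward with 96 qPCR genes.

Remove failed wells, fix a detection cutoff (around Ct 24 on a Biomark) and require at least two markers per type, such as SOX9 and WT1 for Sertoli cells, or INSL3 and CYP17A1 for Leydig cells. Label conflicts ambiguous, but tolerate weak germ cell signals, since spermatid RNA contaminates widely.

Check the calls against your index-sort data, then freeze the rules and apply them to all 620 cells. Keep thresholds in a spreadsheet that the script reads.

Finish with one clustered heatmap as a check. If many good cells remain unassigned, switch to labelling clusters, which tolerates dropout better.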